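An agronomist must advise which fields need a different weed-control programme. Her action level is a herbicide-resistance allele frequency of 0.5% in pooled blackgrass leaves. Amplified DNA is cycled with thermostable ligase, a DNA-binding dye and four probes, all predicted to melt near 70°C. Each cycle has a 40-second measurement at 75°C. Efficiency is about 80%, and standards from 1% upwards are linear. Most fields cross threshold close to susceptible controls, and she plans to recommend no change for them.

**1. What could that recommendation get wrong?**

It could clear fields whose resistance alleles are hidden by background. The measurement hold looks too hot for ligation, but the enzyme remains active and probably joins briefly bound probes. Those products amplify, bringing susceptible controls forward until they overlap weak positives. An extra ten seconds can make the detection and quantification limits about three times worse, and four long probes add to the trouble. Good efficiency and linearity reveal none of this.

**2. What should she change before retesting?**

Above all, she should cut the hold to the shortest that her cycler reads dependably, trying 15–30 seconds. She should also shorten one probe on each strand to melt at 65–67°C, leaving its neighbour at 69–70°C and the product at least 10°C higher.

To equalise input, she should amplify to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate, and dilute 100- to 400-fold. Reactions should be assembled cold and ligated for about six seconds at 54°C per cycle. A melt curve will show the hottest read that preserves the product duplex, and she should test one-degree changes around it. Timing comes before trying another ligase or gap filling.

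**3. When can she advise the growers?**

She first needs a quantification limit below 0.5%. At each setting, she runs standards extending below that level and about 25 susceptible samples. She fits threshold cycle as Ct = a + b × log10(frequency). With susceptible mean m and standard deviation s, each limit is 10^((m − k × s − a)/b), where k is 3 for detection and 10 for quantification.

She chooses the setting with the lowest limits, then checks known genomic mixtures for a slope near one and an intercept near zero between estimated and true log frequency. The expected gain rests on little evidence, so she must remeasure after every timing change. She can then rerun and classify the fields.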